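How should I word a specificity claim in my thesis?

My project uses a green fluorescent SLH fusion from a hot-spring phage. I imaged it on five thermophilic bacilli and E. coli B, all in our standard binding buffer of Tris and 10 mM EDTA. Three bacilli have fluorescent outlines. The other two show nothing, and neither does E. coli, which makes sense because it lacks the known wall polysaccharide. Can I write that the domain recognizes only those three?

Best answer: People commonly accept a blank slide when the species lacks the textbook ligand, but that reasoning assumes the domain binds nothing else and the buffer left the surface alone. SLH domains can bind untreated E. coli, and EDTA both sheds lipopolysaccharide and disturbs S-layers. For now, all three of your blanks are unresolved, including the two bacilli.

Regrow all six organisms and stain matched aliquots in Tris alone and in Tris with EDTA. Photograph them at one exposure, using phase contrast to exclude debris. Anything specifically labeled in Tris alone goes into your binding range, even if EDTA wipes out the signal. Reserve "no detectable binding to this strain" for those that stay blank both ways.

Should E. coli light up, test the free fluorescent protein and a binding-site mutant already shown not to label the host. Both should be dark. You can then write "EDTA-sensitive binding," but don't name lipopolysaccharide as the ligand, which remains a proposal. Too little is known to predict whether your blanks will change, so do the repeat before writing the sentence.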